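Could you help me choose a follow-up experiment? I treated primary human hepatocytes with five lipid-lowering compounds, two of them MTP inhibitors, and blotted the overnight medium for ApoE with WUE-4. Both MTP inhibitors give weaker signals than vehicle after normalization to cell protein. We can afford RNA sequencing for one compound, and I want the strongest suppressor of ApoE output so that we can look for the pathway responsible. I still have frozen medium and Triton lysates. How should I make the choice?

Rank the compounds again on neuraminidase-digested samples before paying for sequencing. WUE-4 under-detects sialylated ApoE even after SDS-PAGE, and MTP inhibition can increase ApoE sialylation in these cells. Your apparent best suppressor may have left the amount unchanged.

1. Divide each medium and lysate, including vehicle, into two equal portions.
2. Give one broad-specificity neuraminidase and the other buffer. Incubate for one hour at 37°C before adding SDS.
3. Blot the pairs side by side within the linear range, with an enzyme-only lane to exclude cross-reactivity. The upper bands should collapse downward, and extra enzyme should add no signal.
4. Sum the ApoE bands in each lane and calculate the gain, G = digested / mock.
5. Rank by the corrected medium ratio, which is the mock ratio × G(compound) / G(vehicle).

Evidence for this bias is limited, so confirm your leading candidate by mass spectrometry of unglycosylated ApoE peptides. If no decrease survives digestion, these blots give you no suppressor to sequence. If one does, consider faster reuptake or degradation as well as slower release.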